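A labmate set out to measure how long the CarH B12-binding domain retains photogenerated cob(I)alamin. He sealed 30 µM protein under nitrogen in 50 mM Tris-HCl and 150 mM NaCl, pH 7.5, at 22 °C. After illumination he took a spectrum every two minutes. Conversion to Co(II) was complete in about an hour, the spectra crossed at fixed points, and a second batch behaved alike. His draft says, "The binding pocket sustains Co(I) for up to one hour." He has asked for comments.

The measurement looks sound, but the sentence credits the pocket with a timescale observed only in Tris. Anaerobic CarH keeps Co(I) longer in phosphate, so "up to one hour" understates its ability. Fixed crossing points support a simple conversion, and a second batch shows repeatability. Neither identifies what drives the reaction.

The essential addition is a second buffer. He should split one batch and exchange half into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, which is a starting recipe and has not been optimised. The exchange must be thorough, as diluting his stock tenfold would leave 5 mM Tris. He should adjust the salt in the Tris half to equalise ionic strength, then run both at the same pH and temperature with identical degassing and illumination.

Next, he should follow Co(I) at 388 nm and Co(II) at 475 nm, allowing extra time for phosphate. Where the decay is exponential, fitting A(t) = A∞ + ΔA·exp(−kt) gives a half-life of ln(2)/k. If the rates differ, he should spike phosphate samples with several Tris concentrations and look for a rising rate. EPR of aliquots frozen along the way should show Co(II) appearing as the silent Co(I) is lost.

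He should not assume that a leak is responsible. Oxygenated buffer produces Co(III) within about a millisecond, while air converts Co(II) over seconds to minutes, giving a superoxo EPR signal and then absorbance at 352–359 nm. If his Co(II) persists, substantial leakage is unlikely, although traces of oxygen cannot be ruled out.

The revised draft should give each half-life with its buffer, concentration, pH and temperature, and call the phosphate figure a lower bound. It should stop short of claiming that Tris reacts with cobalt, because the limited evidence also allows for impurities or an effect on the protein.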